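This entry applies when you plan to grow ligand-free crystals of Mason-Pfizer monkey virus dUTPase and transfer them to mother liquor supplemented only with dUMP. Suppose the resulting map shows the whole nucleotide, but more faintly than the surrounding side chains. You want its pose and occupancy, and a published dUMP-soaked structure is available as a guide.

Use the published soaked pose. A different reference is needed for partly reacted co-crystals of this enzyme with α,β-imido-dUTP, where an extra peak by the α-phosphorus is matched by dUMP from fully aged co-crystals and missed by soaked dUMP. Your crystal has never met the analogue. Its ligand is added product, so the published preparation matches yours, and faint density calls for ordinary occupancy refinement.

1. Refine the protein before adding ligand, keeping automatically placed waters out of the pocket. This gives a difference map that is not biased toward the pose you expect.
2. Align the published structure on the protein atoms around the site. Aligning on protein lets you compare the ligand with the density independently.
3. Transfer the dUMP and fit it with standard geometric restraints. Weak density cannot define bond lengths and angles unaided.
4. Assign one occupancy to the entire nucleotide. Each site either contains the molecule or lacks it, so all its atoms share the same fraction.
5. Start the ligand B factors near those of neighbouring protein atoms, and refine from both a low and a high starting occupancy. Occupancy and B factor are correlated, so agreement between runs shows that the estimate is stable.
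6. Treat the remaining fraction as unliganded. If dUMP refines to 0.7, for example, the other 0.3 represents sites containing solvent. No substrate was supplied, so none belongs in the model.
7. Add partial waters only where density and hydrogen bonding support them. Any that overlap the ligand must belong to the unliganded alternative, since both cannot be present at once.
8. Calculate a final ligand omit map, so that readers can judge the fit for themselves.

Deposit the result as a partly occupied dUMP complex in the usual soaked pose.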